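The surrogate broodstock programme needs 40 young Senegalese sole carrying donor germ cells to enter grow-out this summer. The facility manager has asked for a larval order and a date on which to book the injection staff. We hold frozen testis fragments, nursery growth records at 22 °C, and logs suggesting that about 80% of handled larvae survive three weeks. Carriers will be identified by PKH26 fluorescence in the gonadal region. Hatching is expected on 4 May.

1. Book staff for about 14 May, ten days after hatching, because the whole budget depends on injecting as metamorphosis starts. Roughly a quarter of survivors should then be carriers. Going earlier to exploit immature immunity can more than double the larvae needed, as can waiting until metamorphosis is ending.
2. Confirm the date against the growth records and daily inspections, since cooler water delays development. Look for fish around 5.2 mm whose eye has begun moving but which have not settled.
3. Calculate larvae to inject as positives wanted / (survival × 0.27), which allows for both deaths and failed incorporation. Here, 40 / (0.80 × 0.27) rounds up to 186.
4. Add a margin, for example by injecting 240, because the planning rate rests on little evidence. Order additional siblings as uninjected controls for mortality and autofluorescence.
5. Score the carrier fraction three weeks after injection, and use it to correct the next order.
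6. List carriers as candidate broodstock only, because fluorescence does not guarantee donor sperm or eggs.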